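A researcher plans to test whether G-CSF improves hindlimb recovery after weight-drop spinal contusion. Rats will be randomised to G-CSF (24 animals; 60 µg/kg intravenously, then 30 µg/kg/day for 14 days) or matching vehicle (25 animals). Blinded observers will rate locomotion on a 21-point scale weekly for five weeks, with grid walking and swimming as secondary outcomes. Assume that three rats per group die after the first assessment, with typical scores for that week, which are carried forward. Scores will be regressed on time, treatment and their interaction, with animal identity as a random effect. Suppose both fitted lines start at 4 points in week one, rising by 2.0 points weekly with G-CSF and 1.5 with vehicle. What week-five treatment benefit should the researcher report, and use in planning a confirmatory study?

Week five is four intervals after week one, so your fitted lines reach 12 points with G-CSF and 10 with vehicle. The question is whether anything besides the drug could account for that gap.

Carrying scores forward gives the dead animals flat curves, which could manufacture a difference if deaths were unbalanced or selective. Here you lose 12.5% and 12% of the groups, at the same time and with typical scores, so both slopes are diluted by about an eighth. Undoing that gives roughly 2.29 and 1.70 points weekly, and a week-five gap of about 2.3. The imputation therefore shrinks the benefit by around 0.3 points, too little to alter the interpretation.

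Locomotor recovery also usually flattens, so straight lines can overshoot the final scores. However, curvature shared by both arms cancels in their difference. A benefit that appeared early and then levelled off would tend to separate the fitted lines at week one, whereas yours coincide. The weekly means will show any important departure.

As for handling, two weeks of dosing brings restraint, excipients and local irritation, but the matching vehicle group shares those. G-CSF itself can cause bone discomfort, which would if anything depress movement, and dosing ends about three weeks before the final assessment.

Report an estimated week-five benefit of 2 points on the 21-point scale, with the confidence interval for that model contrast, and state the deaths and how they were handled. A mixed model using only observed scores should give about 2.3 as a sensitivity analysis. Use 2 points as the working effect for the confirmatory study, allowing for about 12% mortality and checking power at a somewhat smaller effect if that would still matter.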